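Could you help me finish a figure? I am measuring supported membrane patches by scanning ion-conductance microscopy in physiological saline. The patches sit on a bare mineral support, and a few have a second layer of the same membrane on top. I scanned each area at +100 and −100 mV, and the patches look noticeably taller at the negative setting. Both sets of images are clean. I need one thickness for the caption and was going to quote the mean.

That mean could be wrong by nanometres. The pipette's hovering distance is largest over nearly neutral surfaces and smaller over charged ones of either sign, so reversing the bias does not simply reverse the error. The gap between your readings mainly measures the charge contrast between membrane and support.

Use your double layers. Subtract the aligned scans and confirm that the upper step disappears, which indicates matching charge. Then quote that step, since the hovering distances cancel. For height above the support itself, use atomic force microscopy at about 100 pN, or model both hovering distances and correct for them.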